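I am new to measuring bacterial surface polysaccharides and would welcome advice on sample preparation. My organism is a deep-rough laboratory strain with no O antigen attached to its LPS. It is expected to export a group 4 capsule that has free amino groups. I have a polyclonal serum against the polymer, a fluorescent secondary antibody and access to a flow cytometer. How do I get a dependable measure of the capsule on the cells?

The order matters most: fix, then wash, then stain. Such capsules seem to detach from living cells, giving weak, variable readings that post-fixation cannot repair. Transfer gently pelleted cells straight into PBS containing 0.5% formalin and no added amines, at 2 × 10^7 cells/mL, and shake overnight at room temperature. Although reaction with amino groups might seem a threat to your epitopes, it is probably what retains the capsule. The evidence is narrow, so check on divided cultures that fixation improves the signal without making polymer-negative cells fluoresce.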